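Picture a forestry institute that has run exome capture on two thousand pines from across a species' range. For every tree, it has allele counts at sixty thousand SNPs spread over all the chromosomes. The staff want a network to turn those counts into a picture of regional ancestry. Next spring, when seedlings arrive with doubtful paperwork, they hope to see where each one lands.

We can teach that network by showing it two damaged versions of each tree and asking it to match them. Which damage would you choose? Most people erase markers. But erasure alone can roughly quadruple your mistakes on new trees, and erasing more won't save you. Perhaps the surviving markers identify the individual too easily.

So flip alleles first. For each version, pick a probability uniformly between zero and 0.99. Yes, that high. With that probability, each zero or two becomes one, and each one becomes zero or two, fifty-fifty. Only then erase, at a separately drawn rate, and encode four states, counting missing.

A small encoder puts the versions, a and p, on a unit sphere alongside other trees, n. Subtract (a+p+2n)/4 from each triple, divide by its longest length, and minimize log(1 + Σₙ[exp(a·n − a·p) − exp(−2)]).

Pines often have weak structure, where evidence is thin. So train with and without flipping, several times, and see how well three nearest training neighbors predict the regions of unseen trees.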